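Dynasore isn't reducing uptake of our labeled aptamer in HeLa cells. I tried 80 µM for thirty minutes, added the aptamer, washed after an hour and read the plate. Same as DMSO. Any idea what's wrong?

Most likely your plate reading is dominated by aptamer on the cell surface or plastic, which would hide any change in uptake. Your dynasore dose and pretreatment time are standard. These are the possibilities I would consider, in order:

- External signal is masking the effect. Wash cold, strip twice for about a minute with ice-cold 0.2 M glycine and 0.15 M NaCl at pH 3, then neutralize. Ideally, trypsinize and read by flow with a viability dye, since dead cells soak up oligonucleotides.
- The dynasore isn't active during uptake. Serum proteins bind it, and inhibition reverses within minutes of washout. Use medium without serum or BSA, take a fresh aliquot and keep 80 µM present throughout the aptamer incubation.
- An hour is too long. Recycling can flatten differences, and nucleases can release label that enters independently. Try a 15-minute pulse.
- Entry really is independent of dynamin, which is plausible because some aptamers enter by macropinocytosis. High concentrations favor nonspecific uptake, so try 50 to 200 nM if you are above that.

One experiment should separate these. Serum-starve for 30 minutes during pretreatment with dynasore or DMSO, then give parallel wells either aptamer or fluorescent transferrin (about 25 µg/mL) for 10 to 15 minutes. Include 4°C samples, unlabeled cells and aptamer in cell-free wells, and read with and without stripping.

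Transferrin uptake should fall by well over half. If it doesn't, fix the drug or medium first. If the aptamer signal is similar at 4°C and 37°C, you are mostly measuring binding. If transferrin falls but the temperature-dependent, strip-resistant aptamer signal doesn't, your negative result is probably real, and I would try EIPA at 25 to 50 µM next.

Should dynasore remain unreliable, use Dyngo-4a at 30 µM or dominant-negative dynamin K44A, which also avoids the drugs' off-target effects. If your label is FAM, consider Alexa Fluor 647, because fluorescein dims in acidic endosomes and biases the reading toward surface material.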